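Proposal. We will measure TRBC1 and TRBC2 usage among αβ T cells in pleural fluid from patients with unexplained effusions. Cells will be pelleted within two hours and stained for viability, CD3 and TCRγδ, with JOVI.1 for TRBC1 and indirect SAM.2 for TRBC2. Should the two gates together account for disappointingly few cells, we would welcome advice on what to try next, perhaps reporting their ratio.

Review. Contaminating γδ cells would be most readers' first explanation, but your panel lets you exclude them. The weak point is the assumption that unclassified cells resemble classified ones. When one of two labels is dim, the leftovers come mainly from its population, and a ratio carries that loss forward.

Here they could be TRBC2 cells, which SAM.2 can undercount, making a benign effusion look skewed towards TRBC1. Its performance is mixed across laboratories, and would need checking in your preparation. Nor can you assign every TRBC1-negative cell to TRBC2. That shortcut suits only healthy cells with two clean peaks, whereas tumours may display neither chain, and even patients without cancer can have spurious TRBC1-dim subsets.

Please make a change of anti-TRBC2 reagent your contingency. JX1.1 and KFNM can both separate cells clearly, and you should choose on separation, since affinity alone doesn't predict it. Validate the dual stain on several healthy donors, confirming that any secondary binds only its intended primary. Require two distinct clusters, with double negatives no higher than about 3%. Then report effusions against all αβ T cells, including any that remain unstained.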